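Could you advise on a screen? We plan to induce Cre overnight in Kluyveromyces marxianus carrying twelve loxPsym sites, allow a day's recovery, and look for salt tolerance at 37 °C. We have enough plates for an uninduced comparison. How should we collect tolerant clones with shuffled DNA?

Your cells will multiply after a potentially costly change, so any that lack it may gain on the rest. Root bacteria show how a population can depart from its label: some shed a marker plasmid during growth and are then miscounted as competitors. Your counterparts are cells that dodge Cre, which would inflate your apparent yield. In baker's yeast selected on ethanol they can be the majority, though for your species I can only suspect it.

Even a bare uninduced plate would not establish that your colonies are shuffled. Build a marker that is switched on heritably by inversion between wild-type loxP sites, confirm that it works in your host, and select for it on the salt plates. Then determine the shuffled fraction by PCR across the loxPsym sites of random clones, sequencing some that look unchanged.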